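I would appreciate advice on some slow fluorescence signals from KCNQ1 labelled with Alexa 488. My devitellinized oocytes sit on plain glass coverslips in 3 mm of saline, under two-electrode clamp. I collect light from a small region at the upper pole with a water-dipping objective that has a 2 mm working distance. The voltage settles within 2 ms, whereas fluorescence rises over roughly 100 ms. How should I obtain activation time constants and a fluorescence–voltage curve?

Your objective looks at the top of the oocyte, where the membrane faces open saline. Falsely slow signals arise when the light comes from membrane sealed against a coverslip, as in TIRF of the underside. That patch charges through a very thin, resistive film and needs a hydrated polymer cushion to lift it. Your patch has a low-resistance path to the bath, so keep the plain glass and analyse the recordings in the ordinary way.

1. Hold at a voltage where the channels are closed, and apply steps in 20 mV increments over a range wide enough to approach saturation at both ends. Let each response level off, and allow full recovery between sweeps.
2. Record the measured voltage alongside current and fluorescence. Confirm that it reaches the command even during the largest currents. Settling in 2 ms is ample for a 100 ms response.
3. Set the filter and sampling rate well above the signal's speed. Filtering at 500 Hz and sampling at 2 kHz or more will do.
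4. Collect sweeps without a step to correct for bleaching. Also test labelled, uninjected oocytes for any voltage-dependent background.
5. Average repeated sweeps and divide the fluorescence change by the prestep baseline to obtain ΔF/F.
6. Starting after the voltage has settled, fit ΔF/F = A[1 − exp(−t/τ)] + B. Add a second exponential only if the residuals show a consistent pattern, and plot τ against voltage.
7. Plot the plateau values against voltage, normalize them and fit 1/[1 + exp((V½ − V)/k)], where V½ is the midpoint and k is the slope factor. Use two components if the curve clearly requires them.
8. Repeat with oocytes from several batches and report the variation between cells.

With those routine controls satisfied, you can read the slow rise as the behaviour of the labelled channel.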